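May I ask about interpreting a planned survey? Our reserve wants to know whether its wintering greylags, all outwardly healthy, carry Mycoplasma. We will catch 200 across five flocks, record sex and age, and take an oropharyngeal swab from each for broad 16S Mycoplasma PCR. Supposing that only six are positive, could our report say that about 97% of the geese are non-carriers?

Sample size is what most people would query, but 200 birds over five flocks is a respectable basis for a proportion.

The trouble lies in equating "not found here" with "not present anywhere". Colonising bacteria can be very particular about tissue, and the tissue that serves for diagnosis in one animal may be nearly empty in another. A large survey simply repeats that miss many times.

Your swab would suit the airway organisms of chickens. In geese it bypasses the cloaca and reproductive tract, where their mycoplasmas tend to reside. Six positives would establish that some birds are carriers, but the other 194 could include many more, so 97% would probably be a serious overstatement.

To identify carriers among healthy wild geese, swab the cloaca. Neither illness nor a farm origin is needed for carriage there. Rotate a sterile synthetic swab against the lining 1–2 cm inside the vent, keep it cold in preservative, freeze it by evening and include an inhibition control in the PCR. The evidence is thinner for greylags than for white-fronted or bean geese, so, if permitted, sample both sites in a subset and compare the numbers positive at only one. Base the reserve's estimate on the cloacal results, and state the site beside the figure.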